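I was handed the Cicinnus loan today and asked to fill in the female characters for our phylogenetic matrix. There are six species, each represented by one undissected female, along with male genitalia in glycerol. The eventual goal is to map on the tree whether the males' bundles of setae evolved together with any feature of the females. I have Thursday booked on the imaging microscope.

What could I lose before scoring? These females may hold loose setae, apparently from males, in pouches beside the papillae anales. Merely extending the segments can expel most, so my usual preparation could put handling artifacts on the tree.

I will therefore inspect and photograph each macerated tip still retracted, from above and below, before any brushing or flushing. Then I'll extend slowly, bottle each side's contents separately, reshoot, and compare the setae with the males' deciduous ones. This loss is barely documented, so my paired images will be the check.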